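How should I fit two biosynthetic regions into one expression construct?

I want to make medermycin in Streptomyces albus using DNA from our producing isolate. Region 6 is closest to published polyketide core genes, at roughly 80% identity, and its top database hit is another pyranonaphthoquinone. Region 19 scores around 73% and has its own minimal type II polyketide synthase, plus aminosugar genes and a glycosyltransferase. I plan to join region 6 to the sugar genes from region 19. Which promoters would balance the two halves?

Before choosing promoters, try region 19 intact. Your design may discard the synthase that actually makes medermycin. At these identities, core genes say more about descent than product, and the true source can trail on every gene while its rival gets the convincing database hit.

Run tblastn across the genome with characterized enzymes for making and attaching angolosamine, medermycin's sugar. If the full set sits in region 19, assume for now that this region makes everything. A second region needs a reason, such as a missing function.

Next, see which region's transcripts rise during production in your isolate. Inactivate that region's chain length factor, and check for loss of medermycin and rescue by complementation.

Then transfer the whole confirmed region, comparing an overexpressed SARP family activator with an empty vector in several media. An unactivated cluster may produce nothing, so a blank extract does not show that region 6 is needed.

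Experience with this reasoning is mixed, and it may not hold for your isolate. Do the knockout before paying for DNA synthesis.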